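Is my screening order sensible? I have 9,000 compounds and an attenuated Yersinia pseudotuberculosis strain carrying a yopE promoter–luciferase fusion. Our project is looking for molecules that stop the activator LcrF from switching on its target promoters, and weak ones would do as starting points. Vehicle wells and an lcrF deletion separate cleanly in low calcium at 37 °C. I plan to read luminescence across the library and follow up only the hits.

Yes, go ahead. That order causes trouble when you want modest inhibitors of secretion itself. Those reach the promoter indirectly, through feedback that appears to need a block of about 70% or more, so finding them means measuring secretion for every compound.

Your target, however, is LcrF-driven transcription, which is what the fusion reports. Partial inhibition can dim the signal without any feedback. Screen by luminescence, set the cutoff from replicate noise, and follow up the hits with the usual checks for toxicity, luciferase inhibition and effects on an unrelated promoter.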